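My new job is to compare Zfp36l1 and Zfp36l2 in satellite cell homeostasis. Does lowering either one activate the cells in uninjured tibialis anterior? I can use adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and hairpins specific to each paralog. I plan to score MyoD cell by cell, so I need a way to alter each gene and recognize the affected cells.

Breeding two conditional knockouts is the obvious start, but it would take months. RCAS, though partial to dividing cells, labels enough TVA-positive satellite cells by tail vein to score knockdowns here. Labs' results disagree, and I can't assume infection happens during quiescence. After tamoxifen, I'll inject mCherry control virus into mice with and without TVA, maintaining EdU through dosing and several more days. If labeling at three weeks is scorable, receptor-dependent and largely EdU-free, I'll test each paralog against titer-matched scrambled virus and confirm depletion. Otherwise, I'll start breeding.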